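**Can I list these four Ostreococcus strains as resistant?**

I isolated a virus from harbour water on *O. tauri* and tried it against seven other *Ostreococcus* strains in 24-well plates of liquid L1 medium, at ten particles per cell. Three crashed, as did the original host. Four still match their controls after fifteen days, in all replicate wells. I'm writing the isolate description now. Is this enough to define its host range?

**Accepted answer**

So far you can say that those four showed no lysis in liquid. *Ostreococcus* that survives in suspension can still be cleared by the same virus in soft agarose, even when the liquid dose and duration are as generous as yours. Nobody is sure why, and extra wells won't reveal it.

Rerun all eight strains in wells and on lawns together, from the same starters and lysate, under matching light and temperature. Don't drop the wells, as sometimes they give the only positive.

Make lawns from exponential cultures in 0.15% agarose, apply two 3 µl drops and look after a week. Record small or cloudy zones as well as strong ones. In the wells, examine the full infected-to-control fluorescence curve so you catch any dip and recovery.

If the assays disagree, repeat with a dilution series. Individual plaques at high dilution indicate propagation, which a cleared spot alone cannot establish.

Publish lawn and well results side by side, calling reproducible mismatches assay-dependent. Even for strains negative both ways, write "no detected lysis".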